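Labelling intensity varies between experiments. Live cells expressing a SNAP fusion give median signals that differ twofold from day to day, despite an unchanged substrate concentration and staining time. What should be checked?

Check the state of the cells first, since confluence, time since feeding and passage number can easily shift expression twofold. Seed a fixed number at a fixed time before labelling, and keep any transfection or induction timing constant.

The other likely causes, in order, are these:

- The substrate may be deteriorating or poorly mixed. Keep single-use aliquots in dry DMSO at -20 °C and dilute into one master mix just before use.
- Labelling may be below saturation, making it sensitive to cell number, volume, serum and temperature. Fix these and titrate to the plateau, usually 1 to 5 µM for 30 minutes at 37 °C.
- The instrument may be drifting. Run the same fluorescent beads each session and adjust to fixed target values.
- Washout may vary. Use three washes, a timed 30 minutes in dye-free medium and a consistent delay before reading.

To separate these in one session, label sparse and dense cultures with old and fresh substrate, at the usual and double concentration. Include untagged cells to reveal retained dye, and compare beads across days. If nothing stands out, an anti-SNAP blot of pellets from high and low days shows whether the protein itself changes.

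Some variation will remain, so include a reference sample in every run and report background-subtracted medians relative to it.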